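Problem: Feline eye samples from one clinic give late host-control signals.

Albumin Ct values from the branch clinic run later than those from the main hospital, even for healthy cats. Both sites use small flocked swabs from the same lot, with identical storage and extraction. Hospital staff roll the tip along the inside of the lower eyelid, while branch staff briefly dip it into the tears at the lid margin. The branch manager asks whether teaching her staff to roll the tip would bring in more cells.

The DNA in a conjunctival extract depends on mucosal contact, cell detachment, retention on the device and release during extraction. This makes it unsafe to rank different devices by how hard they scrape. In healthy cats, a small, soft flocked swab can recover several times more DNA than a stiff cervical brush, possibly because it fits better and gives up its cells more readily.

Here, both sites use the same swab and processing, so head size and fibre properties cannot reverse the expected ranking. The manager's reading is sound. A tip dipped in tears barely meets the epithelium, whereas a rolled tip picks up cells from it.

Teach branch staff to lower the eyelid and gently roll the swab along the mucosa, as the hospital does. Extra force is unnecessary. Run albumin in duplicate on the next submissions, alongside hospital samples, and check that the gap closes. If it persists, dilute a few extracts tenfold. Ct should rise by about 3.3 cycles, and a much smaller rise suggests inhibition. Keep the current swabs.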